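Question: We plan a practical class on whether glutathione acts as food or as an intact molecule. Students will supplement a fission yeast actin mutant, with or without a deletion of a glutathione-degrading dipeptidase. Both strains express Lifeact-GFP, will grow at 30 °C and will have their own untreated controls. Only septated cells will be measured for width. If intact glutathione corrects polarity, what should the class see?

Model answer: Cell-cycle differences should matter little, since all measured cells are dividing.

More important is that every culture grows with a probe on the system being tested. Probes can change that system, so that even controls are treated samples. Slow calcium indicators, strongly expressed in mouse dentate neurons, raise the very excitability that they are used to observe.

Here the probe is Lifeact, which can partly correct an actin mutant's shape. Slowing breakdown ought to strengthen rescue by intact glutathione, but the reporter may leave little room to see it. Students could find no narrowing in either strain and wrongly conclude that glutathione is merely food. This masking rests on thin evidence, so it is a possibility to test.

Give the class untagged versions of both strains, along with tagged and untagged wild type. Have them measure calcofluor-stained septal widths with and without supplement, and compare rescue with and without Lifeact. If the tag changes baseline or response, use the untagged results. Stronger narrowing in the untagged deletion strain would support action of the intact molecule.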